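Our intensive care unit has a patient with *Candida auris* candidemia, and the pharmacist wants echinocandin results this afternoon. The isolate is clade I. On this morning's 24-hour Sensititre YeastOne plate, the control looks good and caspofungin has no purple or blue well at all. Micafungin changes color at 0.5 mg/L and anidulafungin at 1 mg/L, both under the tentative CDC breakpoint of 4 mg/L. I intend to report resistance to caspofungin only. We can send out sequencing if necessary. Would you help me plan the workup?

Hold that interpretation, because neither half of it is secure.

1. Reread caspofungin from underneath, using a magnifying mirror. Disregard the dye and find the lowest concentration that cuts growth by about half relative to the drug-free control. Call it off-scale only if there is none. Susceptible cells can stay metabolically active enough to color every well, so your row looks the same whether the isolate is mutant or wild type. Document this off-label endpoint and get an independent second reading.

2. Leave micafungin at 0.5 mg/L and anidulafungin at 1 mg/L. Color remains the right endpoint for them, as growth reading makes resistant isolates look susceptible more often.

3. Send the isolate for *FKS1* sequencing whatever caspofungin shows. Both values exceed 0.25 mg/L, the level above which you should suspect a mutation. A 4 mg/L breakpoint can miss roughly a third to a half of mutants.

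4. Tell the pharmacist today that resistance to the class is possible and confirmation is pending. The lower threshold is a screening value with limited support, and it has not been tied to patient outcomes.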